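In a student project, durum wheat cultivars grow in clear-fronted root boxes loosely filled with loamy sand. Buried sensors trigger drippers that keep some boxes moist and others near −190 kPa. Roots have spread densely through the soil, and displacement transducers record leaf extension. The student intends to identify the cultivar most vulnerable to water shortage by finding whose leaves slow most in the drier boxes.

Question 1. Why might that ranking mislead?

The sensors follow water status, but drying also strengthens soil. Loose loamy sand can rise from around 0.3 to nearly 1 MPa over this range. Resistance of 0.75 MPa restricts wheat leaves without any water shortage, probably through root signals, so the ranking may largely reflect mechanical impedance.

Question 2. What should be measured in the boxes?

The student should measure resistance in both treatments with a 2 mm, 30° cone penetrometer, away from the walls, and compare root diameters at equal nitrate supply. Harder soil together with thicker roots implicates impedance, since water stress alone seldom thickens roots.

Question 3. How can the causes be separated?

Grow the cultivars in sand columns standing in nutrient solution, with a water table 30 cm deep. Rest about 17 kg on a 14 cm disc, giving controls foam dummies instead. If stressed-to-control leaf length ratios and rankings resemble those from the boxes, impedance is supported. The support is indirect and says nothing about yield or severe drought.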